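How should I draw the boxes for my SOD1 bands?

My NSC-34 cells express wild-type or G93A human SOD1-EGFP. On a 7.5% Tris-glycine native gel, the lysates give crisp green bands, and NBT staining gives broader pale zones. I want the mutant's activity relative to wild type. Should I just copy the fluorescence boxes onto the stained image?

Redrawing boxes will not make this reliable. Endogenous mouse SOD1, invisible in your green scan, runs too close to SOD1-EGFP here, and its clearing can mask a mutant's deficit.

Repeat with SOD1-tdTomato, which resolves sufficiently, and save EGFP for imaging and denaturing immunoblots. Support for this swap is qualitative and from one setup, so check that untransfected and inactive G85R-fusion samples leave no clearing at the fusion positions. Then, at a linear loading, divide background-subtracted fusion clearing by its fluorescence and normalize to wild type on the same gel.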